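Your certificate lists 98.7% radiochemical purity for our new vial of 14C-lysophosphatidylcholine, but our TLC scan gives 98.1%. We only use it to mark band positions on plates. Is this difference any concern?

No, that difference is of no concern, and the vial is fine to use. A gap of 0.6 percentage points is within the normal variation of radio-TLC, where background subtraction, integration limits and the solvent system all affect the result. For marking positions, you only need a clearly identifiable main band, which 98.1% comfortably provides.

Store it tightly closed as the certificate directs, and let it reach room temperature before opening to keep moisture out. On long exposures you may see a faint extra band, often free fatty acid if the label is in the acyl chain, but this will not affect its use as a marker.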